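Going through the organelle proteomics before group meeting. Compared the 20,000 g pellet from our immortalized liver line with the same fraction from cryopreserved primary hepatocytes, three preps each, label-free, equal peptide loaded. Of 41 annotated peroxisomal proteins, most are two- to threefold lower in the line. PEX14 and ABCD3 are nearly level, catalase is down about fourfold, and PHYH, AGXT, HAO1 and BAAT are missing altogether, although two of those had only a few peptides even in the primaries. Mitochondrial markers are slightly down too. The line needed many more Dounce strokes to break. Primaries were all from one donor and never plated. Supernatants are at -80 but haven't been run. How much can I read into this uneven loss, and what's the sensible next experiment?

I can say this pellet contains less peroxisomal matrix protein, but not yet that the cells do. Level PEX14 and ABCD3 argue against simply having fewer peroxisomes. My best bet is leakage during the harder Douncing, especially of catalase, plus real loss of hepatocyte functions such as AGXT, HAO1 and BAAT. A general import defect is less likely.

The two low-peptide absences may just reflect detection limits. Lower mitochondrial markers suggest a different pellet composition, and one unplated donor confounds immortalization with donor and culture effects.

My next steps are:

1. I'll blot matched cell equivalents of pellets and saved supernatants for catalase, PEX14 and a mitochondrial matrix marker. Catalase shifted into the line's supernatant means leakage or poor import, while a lower sum suggests lower abundance.
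2. I'll compare whole-cell lysates and run qPCR for the four missing proteins' transcripts, which tests expression without fractionation.
3. If catalase has shifted, I'll stain fixed cells for catalase and PEX14. Shared puncta implicate the prep, so I'd try nitrogen cavitation. Diffuse catalase suggests poor import, which I'd check with a peroxisome-targeted GFP.

If ours is the line called IHH, it probably lacks the PTS2 import receptor PEX7, which could explain missing PHYH but not the other three. In that case I'd also stain for the PTS2 protein ACAA1, which would be diffuse even with punctate catalase.

For group meeting, I'll show matrix and membrane proteins separately, normalized to PEX14, and label the missing ones as not detected. Generalizing will need about three donors, including briefly plated cells.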